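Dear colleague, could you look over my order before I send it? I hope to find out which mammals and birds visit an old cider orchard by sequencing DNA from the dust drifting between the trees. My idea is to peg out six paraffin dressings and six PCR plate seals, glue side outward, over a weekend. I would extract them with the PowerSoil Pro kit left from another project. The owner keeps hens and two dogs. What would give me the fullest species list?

The usual instinct is to borrow from pollen trapping and make the surface as sticky as possible. The flaw is that trapped DNA only counts if you can recover and amplify it. Plate seals tend to produce bands of many wrong lengths, and changing kits, altering lysis time or removing inhibitors is unlikely to help. Paraffin dressings do yield species, but expect only around half of what plain cotton can give.

Order dry sterile cotton gauze and DNeasy Blood & Tissue. You need both, since cotton put through your leftover kit could lose the entire benefit. Then work as follows.

1. Fix pieces roughly 7.5 cm square to decontaminated steel rings, and hang them from branches where dust can both fall and blow onto them.
2. Put out about eighteen. A handful will miss much of the wildlife, and even a dozen may leave the list incomplete.
3. Bring them in after two days and freeze them at −20°C.
4. Extract each piece intact to limit handling, with an hour of lysis and no bead beating. Add 50 µL of elution buffer, wait five minutes, spin, and elute again with another 50 µL.
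5. Run mammal primers with a human blocker, and general vertebrate primers too. Dropping either could cost about a third of your list.
6. Begin with 40 cycles, tune for clean bands of the right size, and pool three replicate reactions before sequencing.
7. Count wild taxa per collector, and keep adding collectors while the accumulation curve climbs.

List the hens and dogs apart, and take no comfort from them or from a high DNA concentration. Neither shows that you are catching wildlife. Wild visitors appear sporadically, so a missing badger may still live there.

This advice rests on limited evidence, and interference by paraffin is only a suspected explanation. You can check it in your orchard with neighbouring collectors of equal size and randomly allocated kits.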